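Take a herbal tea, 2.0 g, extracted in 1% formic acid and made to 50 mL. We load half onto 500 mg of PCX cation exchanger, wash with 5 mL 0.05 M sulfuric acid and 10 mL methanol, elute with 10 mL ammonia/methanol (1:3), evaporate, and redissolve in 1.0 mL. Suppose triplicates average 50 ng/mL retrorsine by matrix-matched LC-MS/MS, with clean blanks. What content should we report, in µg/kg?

Cation-exchange cleanup of pyrrolizidine alkaloids was developed largely for acidic plant extracts and honey. It relies on the alkaloid being protonated and on competing cations leaving room for it. Herbal tea is a normal matrix, and 1% formic acid keeps retrorsine, with a pKa near 7, fully charged.

The washes could conceivably strip it. However, the sulfuric acid supplies only about 0.5 mmol of protons, which compete poorly with an organic cation also held by the polymer backbone. Methanol weakens that hydrophobic hold but leaves the ionic bond intact. Substantial release needs the ammonia, so wash losses should be small.

Mineral competition is also possible, since a gram of leaf releases very roughly 0.5 milliequivalents of cations, comparable to the cartridge capacity. Mixed-mode retention favours retrorsine over potassium, however, making major breakthrough unlikely. A pre-extraction spike would quantify any loss, which calibrants prepared in finished extract do not correct.

Half the extract represents 1.0 g of tea, and the final 1.0 mL contains 50 ng. The content to report is therefore 50 µg/kg retrorsine, stated as uncorrected for recovery unless the calibrants went through the whole procedure. This excludes retrorsine N-oxide, which is measured separately.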